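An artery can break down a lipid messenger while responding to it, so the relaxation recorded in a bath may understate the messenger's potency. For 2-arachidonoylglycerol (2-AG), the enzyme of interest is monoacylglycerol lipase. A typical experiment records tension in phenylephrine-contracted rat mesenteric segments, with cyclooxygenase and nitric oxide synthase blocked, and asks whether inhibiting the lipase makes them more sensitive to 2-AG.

Establish first that the inhibitor leaves the contraction intact. Expose submaximally contracted segments to inhibitor or vehicle, add no 2-AG, and record for as long as a complete curve would take. If the treated segments lose more tension, dilute the inhibitor and repeat. Such a loss would later be credited to 2-AG, and topping up the phenylephrine does not remove its cause.

Suitable starting points are 300 nM JZL184 and 30 nM methylarachidonoyl fluorophosphonate (MAFP), each applied for 40 minutes. These covalent inhibitors inactivate the enzyme progressively and can therefore enhance relaxation at low concentrations. The 1–10 µM used in homogenates risks relaxing the artery directly. Neither the size nor the exact threshold of that effect is well documented, which is why your own control matters.

Once tone is stable, construct cumulative 2-AG curves between 1 nM and 10 µM, expressing each fall as a percentage of the contraction above baseline. Use pEC50 for curves that level off and area for those that do not. A role for the lipase is supported when both inhibitors enhance 2-AG and neither enhances anandamide.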